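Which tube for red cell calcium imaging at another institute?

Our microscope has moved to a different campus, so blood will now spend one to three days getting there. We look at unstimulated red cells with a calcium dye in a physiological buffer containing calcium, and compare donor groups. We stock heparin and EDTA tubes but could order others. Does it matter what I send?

Your signal comes from living cells balancing calcium entry from the assay buffer against ATP-driven export. It therefore reflects how much fuel they have left and how sound their membranes are. Days at room temperature erode both, and the baseline creeps up in either of the tubes you stock.

Order citrate-phosphate-dextrose-adenine (CPDA) tubes, which are different from ordinary citrate tubes. Fill them completely, refrigerate straight away and send them at 4°C without letting them freeze. Chilled heparin or EDTA can also hold the signal for roughly 72 hours, but CPDA conserves ATP better and gives you a margin if cooling fails. Don't worry much about citrate binding calcium. Just wash and load in buffer with glucose and calcium, and use a time course to pick a fixed reading time after any overshoot has settled. Pack a healthy control each time and check for lysis on arrival.

Reports from different labs conflict, so try it on your own donor groups. Divide readings after one, two and three days by fresh ones, and keep only delays where the change is minor beside your effect.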